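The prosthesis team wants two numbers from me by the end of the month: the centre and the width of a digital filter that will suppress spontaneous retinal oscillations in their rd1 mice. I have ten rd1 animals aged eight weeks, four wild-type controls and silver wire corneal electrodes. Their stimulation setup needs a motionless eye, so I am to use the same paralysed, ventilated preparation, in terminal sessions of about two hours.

I should use ketamine/xylazine and accept the bother of redosing. One injection of urethane would cover the session, but it pulls the rd1 oscillation down to around 7-8 Hz and takes about 4 Hz off its width. The spectrum would look beautiful and give me the wrong filter. With ketamine/xylazine I expect a peak at 10-15 Hz, like that of isolated retina, and about 5 Hz wide. Paralysing and ventilating the mouse does not itself slow it. I will also leave out benzodiazepines, since diazepam all but erases the rhythm, and avoid isoflurane and barbiturates, which might interfere too.

My sequence is as follows.

1. I induce with 87.5 mg/kg ketamine and 10 mg/kg xylazine intraperitoneally. That lasts about an hour, so top-ups of 10% of the ketamine dose must begin sooner. I settle their timing in unparalysed mice, whose reflexes I can test.
2. Once surgical anaesthesia and ventilation are secure, I give 0.4 mg/kg pancuronium intraperitoneally. I follow heart rate throughout and top up at any hint of arousal. Breathing artefacts at 1-3 Hz fall well below this strain's peak.
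3. I clamp the head, tape the whiskers and acquire corneal signals in the dark, with a 0.1-500 Hz passband and 2 kHz sampling.
4. I cut five-second epochs, filter them at 1-45 Hz, drop contaminated ones and average each eye's spectra.
5. I model log power as an aperiodic background with Gaussian peaks, taking the mean as the centre and 2.355 times the standard deviation as the width at half maximum.
6. I report the median centre across mice, probably 11-13 Hz, and stretch the median width to cover the individual centres, probably to 5 Hz or more.
7. I verify that the wild types show no peak and that it tracks neither ventilator nor pulse. A slow, sharp peak sends me back to the drug record, and I never pool across anaesthetics.

Direct evidence is scant and says nothing about awake mice, so the team should be able to retune the filter against their own baselines.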